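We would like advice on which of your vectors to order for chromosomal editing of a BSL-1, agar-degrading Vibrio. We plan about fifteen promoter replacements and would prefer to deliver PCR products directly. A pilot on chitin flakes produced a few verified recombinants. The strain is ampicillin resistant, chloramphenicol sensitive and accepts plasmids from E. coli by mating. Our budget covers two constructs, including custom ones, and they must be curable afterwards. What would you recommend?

I would order a mobilisable, chloramphenicol-selectable plasmid carrying inducible tfoX, since your chitin pilot shows that the strain can already take up and integrate DNA. Specify an RP4 oriT, a broad-host-range origin, lacIq with a tac promoter, and sacB for curing. The published pMMB67EH-based tfoX plasmids are a good model, but the standard backbone uses ampicillin selection, so you need a chloramphenicol version. I can't confirm stock, so check the map before ordering.

Hold the second order until you have tested the first. If Vibrio cholerae tfoX gives only a few verified recombinants, spend it on the same backbone with qstR downstream of tfoX in one inducible operon. Several DNA uptake and integration genes also need the regulator QstR, so supplying it can greatly improve a strain that makes too little. The gain is not assured, so compare both plasmids with equal amounts of donor. If tfoX gives nothing although chitin works, your strain's own tfoX is the better second order, again with qstR behind it. If transformation remains too rare, the fallback is to borrow a chloramphenicol-resistant R6K sacB suicide vector such as pDM4, which is dependable but requires cloning for every edit.

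Deliver the plasmid from a DAP-auxotrophic E. coli donor, and titrate chloramphenicol first, starting around 2 to 10 µg/mL. Induce overnight with 100 µM IPTG, dilute about a hundredfold into sea salts with IPTG, add DNA, and leave static for five hours or overnight at the usual growth temperature. Allow about two hours of outgrowth before plating, and include a no-DNA control.

For unmarked promoter replacements, use cotransformation, as in the MuGENT method. Mix 1 to 3 µg of unmarked PCR product with roughly 3 kb arms and about 50 ng of a selectable product targeting a neutral site. Screen 48 colonies by PCR, picking early before the agar pits. Measure cotransformation with one edit before committing to all fifteen. To stack edits, alternate two markers at the neutral site, checking sensitivity to both first. The last marker will need its own removal step.

To cure, grow without chloramphenicol, plate on 10% sucrose, and confirm loss by sensitivity and PCR. Test this before making any edits, because salt can weaken sacB selection. Serial passage without antibiotic is the fallback.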